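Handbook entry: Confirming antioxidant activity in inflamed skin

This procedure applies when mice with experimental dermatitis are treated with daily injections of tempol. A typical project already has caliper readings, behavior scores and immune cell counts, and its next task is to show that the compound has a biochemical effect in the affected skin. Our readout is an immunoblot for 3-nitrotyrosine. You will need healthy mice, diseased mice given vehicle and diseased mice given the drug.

1. **Plan euthanasia for 30 minutes after an injection.** This choice matters more than any other. In imiquimod-inflamed skin, nitration drops shortly after tempol and regains its diseased level within a day, even as the animals benefit. A standard next-day harvest can therefore show nothing.
2. **Decide which mice supply the skin.** Either add a dose on the endpoint day, after taking caliper readings, or collect a dedicated cohort after its last scheduled dose. Choose the latter whenever a recent injection could alter other outcomes.
3. **Treat the controls identically.** Match the vehicle injections and the time since the last cream application, so that handling and stage of inflammation cannot explain a difference.
4. **Write a timetable for each mouse.** Space injections by the time one dissection takes, and snap-freeze each sample on excision. Dosing everyone together gives the last mouse a longer interval than the first.
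5. **Add 24-hour drug and vehicle groups if persistence matters.** They show whether suppression lasts between doses. A negative result from them alone does not establish drug failure.
6. **Prepare and measure the blot.** Use 2% SDS buffer to solubilize proteins, with protease inhibitors to limit degradation. Run about 50 µg and quantify the full lane against GAPDH, because nitration affects many proteins.
7. **Check the disease effect first.** Diseased vehicle skin must exceed healthy skin before the treatment comparison is informative. Then compare drug and vehicle at each interval, and report that interval.
8. **Validate any change.** Protein carbonyls and 4-hydroxynonenal adducts may not track the drug's action, so do not simply swap markers. The 30-minute interval rests on sparse evidence and may not be the peak. For a new dose, drug or tissue, pilot early, intermediate and pre-dose collections.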